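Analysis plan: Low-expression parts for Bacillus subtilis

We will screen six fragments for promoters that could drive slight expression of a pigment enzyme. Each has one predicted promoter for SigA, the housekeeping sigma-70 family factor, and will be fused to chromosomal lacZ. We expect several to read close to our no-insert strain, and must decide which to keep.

Compare each low-reading fragment with a copy differing only by an A-to-T change at −11 in its −10 element. In E. coli chromosomal lacZ reporters, the no-insert value can be roughly double an inactivated fragment's, hiding real activity however precise the assay. Whether Bacillus behaves likewise is not established, so we will take the precaution.

Each pair will run alongside the no-insert strain in one host, using at least three independent cultures per strain. Low readers lacking a mutant will remain unresolved. We will keep fragments whose signal reproducibly falls on mutation, even those never exceeding the no-insert value.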